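To learn whether extra auxin helps plant cells form callus, researchers switch on an auxin-making gene with estradiol and compare against solvent. But the uninduced gene can leak enough to promote callus already, hiding the benefit. Whenever a response is sensitive, a little residual activity turns the control into a treatment.

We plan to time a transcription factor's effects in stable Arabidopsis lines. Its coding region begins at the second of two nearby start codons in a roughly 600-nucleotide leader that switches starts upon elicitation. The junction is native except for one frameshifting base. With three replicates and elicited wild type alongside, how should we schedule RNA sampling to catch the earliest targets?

Any schedule assumes that the factor is absent at time zero, yet a lightly disabled system seldom falls silent.

- The uninduced auxin gene matches the frameshifted cassette.
- Leaky expression matches resting translation, probably from ribosomes passing the first start.
- Callus without estradiol matches targets activated before elicitation.

The most sensitive targets could therefore change least and be missed, however early we sample.

The auxin problem is handled through better comparisons, but here we can tighten the switch itself. Schedule a rebuild first. Retain the full leader and frameshift, place a strong Kozak context before the first start, and insert about 15 spacer nucleotides between the starts. In the one characterized leader, either change alone leaks, while the pair suppresses resting expression and still induces. Fix sampling times once an immunoblot confirms a clean baseline and shows when the factor appears.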